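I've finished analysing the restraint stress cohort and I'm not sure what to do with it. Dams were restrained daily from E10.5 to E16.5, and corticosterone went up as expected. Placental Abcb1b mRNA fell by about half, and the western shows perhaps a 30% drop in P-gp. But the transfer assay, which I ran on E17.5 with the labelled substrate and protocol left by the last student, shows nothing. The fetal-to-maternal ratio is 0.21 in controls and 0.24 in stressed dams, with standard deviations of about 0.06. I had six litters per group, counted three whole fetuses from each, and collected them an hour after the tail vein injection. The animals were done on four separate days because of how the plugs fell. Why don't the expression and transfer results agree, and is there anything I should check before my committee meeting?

The results may not disagree, because your transfer assay is too imprecise to exclude the effect you'd expect. Assuming those SDs describe litter means, the 14% increase has a 95% confidence interval from roughly a 22% decrease to a 51% increase. A 30% loss of P-gp would raise the ratio by about 43% at most in a simple steady-state model, and by much less if passive transfer is substantial. Detecting your observed difference with 80% power would take over 60 litters per group.

The next possibility is that the inherited assay responds poorly to P-gp, so check which substrate it uses. If it's digoxin, your protein drop might raise the ratio by only about 10%. Mouse placental P-gp lies between two syncytial layers, and narrow, poorly permeable drugs probably bypass it through the gap junctions joining them. Look for an inhibitor or knockout control in the last student's records, with fetal data, since a brain response doesn't validate a placental probe. Check the label's age and purity too, since free label and metabolites blur differences, and confirm quench correction for fetuses and maternal samples. Timing could also contribute: if expression was measured at E16.5, it may have recovered by E17.5, when P-gp is naturally declining anyway. Blotting any banked placentas from the transfer animals would address that.

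Before the meeting, plot litter means by collection day, and include day as a blocking factor if both groups were represented on each. If they were run on different days, acknowledge the confounding. Examine maternal and fetal counts separately, with fetal counts per gram, because stress can alter both maternal clearance and fetal weight. Split by sex if you recorded it, and quantify the western against total protein to see how firm that 30% is. Run Abcb1a on your remaining cDNA as well, since the usual antibodies detect both isoforms and unchanged Abcb1a could explain the smaller protein drop.

I'd tell the committee that stress lowered Abcb1b mRNA and probably protein, with no large change in transfer of this substrate, while reduced P-gp activity remains possible. Propose vehicle versus tariquidar in three or four unstressed dams each. If inhibition barely moves the ratio, fix the assay: use a bulky, lipophilic substrate such as paclitaxel, ideally sampling fetal and maternal plasma at steady state and measuring protein binding in each group. If inhibition raises the ratio severalfold, consider testing stress at E15.5, when P-gp is more abundant.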